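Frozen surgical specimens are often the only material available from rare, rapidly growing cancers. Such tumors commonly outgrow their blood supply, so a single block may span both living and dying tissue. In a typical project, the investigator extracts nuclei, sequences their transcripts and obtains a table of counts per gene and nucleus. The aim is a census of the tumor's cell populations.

Most analysts begin by excluding profiles with more than 5% mitochondrial counts. This suits healthy tissue, but cell death within a tumor can push most of a specimen past that threshold, taking many malignant cells out of the census.

Instead, filter loosely and judge populations afterward. Favor blocks with a RIN of at least 7, correct ambient RNA, and eliminate doublets and sparse profiles. Express mitochondrial UMIs as a percentage of total UMIs and exclude only values above about 50%, documenting the losses that stricter thresholds would cause. Normalize by SCTransform with this percentage regressed out, and cluster. Subdivide any high-mitochondrial cluster and assess its lineages, proliferation and inferred copy number.

Adjacent sections provide the strongest test because they never undergo nuclear extraction. Cleaved caspase-3 and a sharply demarcated high-mitochondrial area in spatial transcriptomics support retention. Low complexity without a lineage, or a signal that follows poor preparation, supports removal. The 50% threshold has had little validation, so principal analyses should be repeated with the disputed nuclei omitted.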